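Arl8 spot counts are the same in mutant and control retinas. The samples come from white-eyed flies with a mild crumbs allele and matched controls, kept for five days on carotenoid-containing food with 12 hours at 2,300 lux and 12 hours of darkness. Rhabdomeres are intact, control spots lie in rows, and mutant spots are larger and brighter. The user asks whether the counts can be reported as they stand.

Such counts arise when compartments enlarge without becoming more numerous, as expected for this allele. A misleading match between genotypes is a concern when days are too dim to bring out the light-dependent defect, or when constant light makes controls form clusters too.

These flies had 2,300 lux with dark nights, and the control rows confirm suitable exposure. No lighting change or repeat is needed. Treat each fly as one replicate, report that no difference in number was detected, and present size and intensity relative to the same experiment's controls.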